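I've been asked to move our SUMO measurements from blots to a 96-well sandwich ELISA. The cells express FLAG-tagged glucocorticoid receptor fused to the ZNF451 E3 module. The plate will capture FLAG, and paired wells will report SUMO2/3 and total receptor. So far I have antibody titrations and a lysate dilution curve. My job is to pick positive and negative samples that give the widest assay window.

My first instinct is to boost the positive sample with MG132, but that could narrow the window. Proteasome inhibition can cut modification by this module, most likely by draining unconjugated SUMO2/3. That happens before lysis, so a plate reader would inherit the problem. I'll use untreated cells.

My negative needs mutations in both SUMO-interacting motifs. With just one altered, residual cellular activity could raise my baseline. I'll also treat positive cells with 5 µM ML792 for four hours to see how much signal depends on conjugation.

I'll put 20 mM N-ethylmaleimide in the cold lysis buffer, subtract blanks, and divide each SUMO2/3 reading by its receptor reading. Normalizing to a noncleavable linear receptor-SUMO2 standard gives a rough modified fraction, though chains will exaggerate it. Since a plate cannot separate proteins by size, I'll confirm a few samples by immunoprecipitation and blotting.

Support for skipping MG132 is narrow, and other groups have had mixed outcomes. My first plate will therefore include drug and vehicle samples, and I'll switch only if the drug really increases the signal.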